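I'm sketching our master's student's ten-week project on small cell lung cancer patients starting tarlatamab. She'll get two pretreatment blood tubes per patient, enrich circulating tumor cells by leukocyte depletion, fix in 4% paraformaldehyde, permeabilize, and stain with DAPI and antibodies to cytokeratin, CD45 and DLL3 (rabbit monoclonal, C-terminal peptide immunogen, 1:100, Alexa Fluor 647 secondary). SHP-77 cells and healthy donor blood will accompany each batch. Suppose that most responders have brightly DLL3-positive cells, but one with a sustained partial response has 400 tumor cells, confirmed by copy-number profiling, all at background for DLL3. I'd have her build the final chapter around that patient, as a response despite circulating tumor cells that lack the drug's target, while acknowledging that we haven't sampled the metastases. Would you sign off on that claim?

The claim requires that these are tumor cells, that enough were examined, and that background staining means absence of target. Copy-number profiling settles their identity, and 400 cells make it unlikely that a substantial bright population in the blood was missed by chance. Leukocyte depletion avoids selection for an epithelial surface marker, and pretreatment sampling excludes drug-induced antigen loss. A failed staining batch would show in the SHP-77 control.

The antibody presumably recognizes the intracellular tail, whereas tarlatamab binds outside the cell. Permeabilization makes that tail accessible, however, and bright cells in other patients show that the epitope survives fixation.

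Those observations establish that the method finds the tail when a normal tail is plentiful. The claim needs a further step, that no detectable tail means no extracellular domain in this particular tumor, and none of the controls tests it. Altered splicing could change the short internal segment while sparing the part that tarlatamab binds. Because the tumor cells are related, all 400 could share that change, so their number offers no protection. Copy-number profiling would not reveal it either.

This remains a possibility, as does ordinary expression too low to stain but sufficient for a T-cell engager. Either would put the target on the circulating cells themselves, so acknowledging unsampled metastases does not save the wording.

The claim should not be signed off. The supported statement is that the patient responded although the DLL3 cytoplasmic epitope was not detected on circulating tumor cells, with the extracellular domain unassessed. The second pretreatment tube should be divided between staining unpermeabilized cells with an extracellular antibody and saving RNA to sequence the tail region alongside SHP-77. A positive surface stain would make this a chapter about a target that the original assay missed. Two negative stains with little transcript would support low expression in the sampled cells, though still not complete absence.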